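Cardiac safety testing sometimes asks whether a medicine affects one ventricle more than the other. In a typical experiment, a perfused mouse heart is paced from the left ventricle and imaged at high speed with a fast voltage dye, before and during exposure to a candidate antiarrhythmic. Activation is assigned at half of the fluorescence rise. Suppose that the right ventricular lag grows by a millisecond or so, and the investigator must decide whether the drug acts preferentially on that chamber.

Using each heart as its own control cancels only those errors that stay constant. Right ventricular signals often rise sharply and then creep upward, probably because the septum is seen through the thin wall. The creep lifts the half-amplitude threshold and can add around 2 ms. A drug that alters the activation sequence may alter this error too.

Begin by mapping upstroke shape in both conditions with minimal filtering. Then assign activation at every site to the maximum of the Savitzky–Golay derivative, choosing the shortest window that yields a steady peak on the early, sharp rise. Map the half-amplitude time minus the derivative time for each condition. If this difference grows over the right ventricle during treatment, the apparent drug effect depends at least partly on the timing criterion.

Derivative timing can itself remain about 1 ms late, although that estimate has little data behind it. Where upstrokes have two phases, present both analyses, and call the effect chamber-selective only if the steepest downstrokes of unipolar electrograms support it.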